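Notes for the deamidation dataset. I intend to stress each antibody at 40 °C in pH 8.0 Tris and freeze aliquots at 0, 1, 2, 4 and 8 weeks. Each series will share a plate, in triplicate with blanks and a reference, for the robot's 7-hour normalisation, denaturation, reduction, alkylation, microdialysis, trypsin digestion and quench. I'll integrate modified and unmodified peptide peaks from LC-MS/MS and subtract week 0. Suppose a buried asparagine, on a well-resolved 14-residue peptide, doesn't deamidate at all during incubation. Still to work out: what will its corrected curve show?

The measured percentage is whatever was present at the start, plus anything formed during incubation, plus anything formed in preparation. Burial protects this asparagine only while the antibody is folded. Once denatured and digested it can deamidate a little, so the raw value may well be above zero.

Every aliquot, including week 0, reaches the robot with this site in the same state and then gets the same seven hours on the same plate. The starting level and the preparation contribution should therefore be equal across the series, and both subtract out.

Could the robot digest or recover the peptide differently from hand preparation? Possibly, but no hand-prepared sample enters this comparison. A loss affecting both peptide forms equally cancels in modified/(modified + unmodified). Preferential recovery of one form would alter the raw percentage, but by the same amount at every time point, since the underlying proportion never changes. To create a slope, the bias would have to track incubation time, and there is no good reason for that with a well-resolved peptide from identically denatured samples.

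The corrected curve will be flat at zero from week 0 through week 8, within replicate scatter. Week 0 is zero by definition, and later points may fall slightly above or below it. Keep the small negative values, and record the site as showing no detectable stress-induced deamidation.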